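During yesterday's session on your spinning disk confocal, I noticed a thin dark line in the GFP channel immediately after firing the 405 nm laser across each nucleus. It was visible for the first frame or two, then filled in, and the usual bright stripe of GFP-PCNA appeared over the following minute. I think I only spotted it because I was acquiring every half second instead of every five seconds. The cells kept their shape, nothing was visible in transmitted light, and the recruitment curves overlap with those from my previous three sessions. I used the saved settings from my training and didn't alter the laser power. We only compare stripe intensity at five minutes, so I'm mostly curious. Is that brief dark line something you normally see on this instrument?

A brief dark line like that is normal with 405 nm microirradiation, and it is almost certainly photobleaching. The pulse that damages the DNA also bleaches the GFP in its path. Unbleached GFP-PCNA then diffuses in from the rest of the nucleus within a second or two, and the bright stripe builds more slowly as PCNA is loaded at the damage. In effect, you saw a small FRAP experiment just ahead of your recruitment curve.

Your explanation for noticing it now makes sense, since at five-second intervals the line would usually have filled in before you caught it. With unchanged settings, normal-looking cells and curves that overlap your previous three sessions, there is no reason to suspect the laser or repeat anything. Your five-minute comparison is fine.

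A few things are useful for future sessions:

- You can return to five-second intervals for the endpoint measurement, which reduces bleaching from the imaging itself.
- Keep your baseline frames before the laser fires, because normalising to the dark frame would inflate the apparent recruitment.
- If you ever fit early kinetics, leave out the frames containing the dip, as they mostly report diffusion.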